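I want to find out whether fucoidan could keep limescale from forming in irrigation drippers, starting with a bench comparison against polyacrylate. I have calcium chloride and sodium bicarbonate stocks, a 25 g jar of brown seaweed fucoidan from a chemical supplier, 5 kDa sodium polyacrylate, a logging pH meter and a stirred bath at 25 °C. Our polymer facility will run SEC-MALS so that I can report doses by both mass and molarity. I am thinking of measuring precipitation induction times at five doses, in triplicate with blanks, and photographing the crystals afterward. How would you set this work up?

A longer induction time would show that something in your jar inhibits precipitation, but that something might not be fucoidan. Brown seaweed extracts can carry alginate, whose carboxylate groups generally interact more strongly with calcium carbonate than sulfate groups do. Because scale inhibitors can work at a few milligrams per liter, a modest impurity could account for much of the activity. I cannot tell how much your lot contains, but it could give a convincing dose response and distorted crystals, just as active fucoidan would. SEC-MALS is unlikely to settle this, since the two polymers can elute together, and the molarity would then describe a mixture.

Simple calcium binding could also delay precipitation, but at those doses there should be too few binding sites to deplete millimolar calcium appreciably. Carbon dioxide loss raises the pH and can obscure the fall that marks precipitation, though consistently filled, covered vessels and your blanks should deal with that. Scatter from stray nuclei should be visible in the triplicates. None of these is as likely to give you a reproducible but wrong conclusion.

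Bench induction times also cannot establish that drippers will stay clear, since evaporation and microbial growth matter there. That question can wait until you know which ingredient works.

Knowing that starts with knowing which ingredients you have. Would any planned measurement tell you if the jar held no fucoidan at all? The pH traces and photographs show effects, and SEC-MALS reports size, so none would. Limited experimental evidence on commercial fucoidan points to something that the chemistry alone could not predict: a lot can be mostly another carbohydrate, even mannitol, and still give a plausible polymer molecular weight. Your lot may be fine, but both a positive and a negative result depend on it.

Make identity the first step. Take an infrared spectrum of the untreated powder and look for the sulfate band near 1210–1260 cm⁻¹, since general carbohydrate bands prove little. Also have a hydrolyzed sample analyzed for fucose, glucose, mannitol and alginate's uronic acids, which addresses the impurity worry too. If sulfate is clear, fucose is a major component and alginate is negligible, go on to SEC-MALS and your five-dose comparison with polyacrylate. Otherwise, obtain a verified lot before dosing anything.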